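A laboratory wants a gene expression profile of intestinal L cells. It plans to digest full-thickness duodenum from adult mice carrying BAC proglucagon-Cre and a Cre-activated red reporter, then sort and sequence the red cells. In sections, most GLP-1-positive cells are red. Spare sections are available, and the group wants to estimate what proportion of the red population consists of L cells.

A cell is red if Cre ever acted in it or an ancestor. With this driver, that includes hormone-negative mesenchymal cells that appear in villus cores after birth. Their origin is unsettled, but a full-thickness digest can release them.

Let L be red GLP-1 cells, U unlabelled GLP-1 cells, E other red epithelial cells, and S red cells outside the epithelium. It follows that:

Coverage = L / (L + U)

Specificity = L / (L + E + S)

The existing observation concerns coverage, which contains no information about S. Counting only epithelium gives L / (L + E), which overstates specificity whenever S exceeds zero.

S is poorly quantified, so measure it by scoring the adult lamina propria separately, per mouse and region. Because labelling clusters, survey many villi and record the fraction with red cores. Because some cells show vimentin and others α-smooth muscle actin, stain for both alongside GLP-1. Chromogranin A, HuC/D and CD45 would not identify them. Because some L cells also contain vimentin, classify by position, shape and hormone together in confocal stacks.

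If S is appreciable, separate epithelium from stroma before sorting.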